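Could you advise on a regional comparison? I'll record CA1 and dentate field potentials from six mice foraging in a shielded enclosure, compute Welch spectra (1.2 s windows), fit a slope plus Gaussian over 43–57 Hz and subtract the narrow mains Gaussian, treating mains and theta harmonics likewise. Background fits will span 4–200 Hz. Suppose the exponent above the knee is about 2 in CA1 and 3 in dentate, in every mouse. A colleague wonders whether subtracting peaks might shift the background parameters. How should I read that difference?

The size of the difference sets the bar for any artefact. For an illustrative knee at 70 Hz, exponents of 2 and 3 produce a roughly threefold divergence in power by 200 Hz.

At the electrode, instrument noise adds to the field potential and could flatten the weaker signal's tail. It would have to supply about two thirds of CA1 power at 200 Hz, which is unlikely in a shielded hippocampal recording and would show as a developing plateau.

Welch estimation then confines mains power to a few bins, spaced about 0.8 Hz apart. Subtraction removes only the fitted Gaussian, leaving the local slope behind, so any error is a small notch or bump within a very wide fit. Theta harmonics are broader but lie at low frequencies, where imperfect removal mainly nudges the lower slope and knee. Neither residue could plausibly tilt the upper range by a whole exponent unit in every mouse.

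The difference is best read as a real regional one, with background power above the knee falling faster in dentate than in CA1. Refitting with the peak bins masked should give the colleague nearly the same exponents.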